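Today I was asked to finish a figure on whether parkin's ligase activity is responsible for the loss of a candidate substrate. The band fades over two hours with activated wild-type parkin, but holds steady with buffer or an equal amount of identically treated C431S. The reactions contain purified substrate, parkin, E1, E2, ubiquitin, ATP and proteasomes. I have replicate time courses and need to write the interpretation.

Can I take the mutant at face value? It becomes misleading when the target is being made from a gene that parkin might repress. Changing the catalytic cysteine can then relieve repression as well as stop ubiquitination, and either would restore the band. That is when I would keep the enzyme intact and send it out of the nucleus with an export signal.

These reactions, however, are assembled from purified components. Nothing is being transcribed or translated, and all the substrate was present at the start. There is no repression for the mutant to lose, so C431S is the right control.

I'll quantify each band relative to its own time zero, plot the fraction remaining, and compare wild type with mutant and buffer across replicates. As usual, I'll inspect the whole lane and include a proteasome inhibitor control, since ubiquitinated protein can shift upward without being destroyed. The legend will say that loss of the substrate band requires parkin's catalytic activity in this reconstituted system.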